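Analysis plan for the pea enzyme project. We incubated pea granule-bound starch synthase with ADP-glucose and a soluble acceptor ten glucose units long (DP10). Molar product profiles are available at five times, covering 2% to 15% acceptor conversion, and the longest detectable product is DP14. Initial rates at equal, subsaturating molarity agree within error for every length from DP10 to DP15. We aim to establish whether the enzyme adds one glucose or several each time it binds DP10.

Most analysts would first compare these profiles with a Poisson distribution, and we will do so. That comparison misleads when products react at different rates from the starting chain. The barley enzyme, for example, speeds up roughly threefold between DP7 and DP8, so a DP7 reaction can show excess multiple additions even if every product is released. Our rates are level across the acceptor and all its observed products, so a model with separate rates would reduce to Poisson anyway.

For each sample, we will calculate the fraction of acceptor converted, x, and the fraction of products carrying at least two added glucoses, F. Release after every addition predicts that F is approximately x/2, or about 5% at 10% conversion. We will plot F against x and estimate the intercept with its confidence interval.

Agreement with the prediction, including an intercept near zero, will be reported as distributive elongation. A clearly positive intercept will support processivity. Either conclusion will apply to DP10 under these soluble assay conditions.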